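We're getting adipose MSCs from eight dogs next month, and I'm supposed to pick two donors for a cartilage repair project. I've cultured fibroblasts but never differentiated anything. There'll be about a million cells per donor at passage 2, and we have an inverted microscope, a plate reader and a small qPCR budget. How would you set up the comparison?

I'd compare all eight in a 21-day pellet assay and choose on cartilage matrix production, using growth as the tiebreaker. A million cells each is enough after one expansion.

1. Freeze half of each donor's cells and expand the rest at about 5,000 per cm², using one serum lot and 5 ng/mL FGF-2. Record doubling times and harvest at 80% confluence, at the same passage.

2. Make high-glucose DMEM with 1% ITS+, 100 nM dexamethasone, 50 µg/mL ascorbate-2-phosphate, 40 µg/mL proline and 1 mM pyruvate, without serum. Add fresh TGF-β3 at 10 ng/mL for induction. Canine adipose cells often respond weakly, so I'd also include 100 ng/mL BMP-2 if affordable.

3. Prepare eight induced pellets and five controls without growth factors per donor, at 200,000 cells each (2.6 million total). Spin at 300 g for five minutes in polypropylene tubes with 0.5 mL medium, then loosen the caps. They should round up within two days. Feed three times weekly, taking care not to aspirate them.

4. Digest three pellets per condition in papain overnight at 60°C. Measure glycosaminoglycan (GAG) by DMMB at 525 nm against chondroitin sulphate, and DNA by PicoGreen if your reader does fluorescence.

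5. Fix two induced pellets and send them for safranin O staining, ideally with collagen II immunostaining.

6. Freeze the remainder at −80°C. Run qPCR on only the best three or four donors, using canine primers for COL2A1, ACAN, COL1A1, COL10A1 and two reference genes.

Pick the two with the most GAG per pellet and per DNA, provided they clearly exceed their controls and show collagen II and stained matrix between the cells. If it's close, repeat the finalists from frozen stock. If all are weak, optimise the growth factors before ranking, and if your project uses a scaffold, confirm the winners in it.

I'd skip the shortcut of ranking Alcian blue monolayers on the plate reader. Extracted dye includes any stain inside the cells, so it could flatter a donor that deposits little matrix.

Before the cells arrive, practise making and feeding pellets with your fibroblasts, since losing them up the pipette is the classic beginner's mishap.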